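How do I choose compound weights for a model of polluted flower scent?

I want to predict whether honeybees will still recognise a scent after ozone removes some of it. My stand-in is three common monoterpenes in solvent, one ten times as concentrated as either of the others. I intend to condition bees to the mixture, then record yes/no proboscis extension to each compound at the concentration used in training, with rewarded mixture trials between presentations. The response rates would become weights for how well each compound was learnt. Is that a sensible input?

Best answer: Those rates could give you equal weights for unequally learnt compounds, and your model would then understate the cost of losing the main one.

With limonene, myrcene and β-pinene in hexane, one at 1:10 and two at 1:100, only the abundant compound performs like the mixture when testing begins at 1:1000. By the later rounds at 1:100 and 1:10, they all do. Here is what I would do.

1. If that is your recipe, start at 1:1000. Otherwise, pilot two equally rewarded groups of about 30 bees, one tested at training strength and one at a weaker, detectable level, in random odorant order. Adopt the weaker level if it exposes differences the other misses.
2. Verify in other bees that each compound can be learnt and told apart at that level.
3. Train 30 bees per mixture, making each compound dominant in turn and including equal ratios.
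4. Use 5 µl on filter paper for 6 seconds, with 1 M sucrose in the final 3. Run three trials at ten-minute intervals and another next morning.
5. Test all compounds unrewarded, finishing the weakest round before moving up. Reward the mixture for 0.5–1 second between tests.
6. In bees that never miss the mixture, run compound-versus-mixture McNemar tests at 0.05/k for k comparisons. Call learning unequal only when the compounds also differ among themselves.

If you get the pattern above, you can safely write, "The dominant compound was favoured in the first, dilute tests, but not in later, stronger ones." It would go too far to add "because strong odours triggered weak memories" or "because the extra rewards taught the minor compounds", since strength and experience rise together in this series.

Where the opening dilute round separates the compounds, base your learning weights on that round.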